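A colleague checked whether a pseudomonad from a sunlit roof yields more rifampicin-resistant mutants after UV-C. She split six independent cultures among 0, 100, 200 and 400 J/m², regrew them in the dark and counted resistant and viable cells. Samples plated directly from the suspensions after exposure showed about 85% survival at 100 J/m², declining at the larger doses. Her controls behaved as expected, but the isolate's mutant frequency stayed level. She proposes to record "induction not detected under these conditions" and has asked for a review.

Counts like these arise from cells that survive exposure, fix a mutation and multiply overnight. They can mislead when even the smallest dose kills most of the population, because potential mutants are lost and regrowth covers the loss. For a sensitive pseudomonad, 100 J/m² can be such a dose, and a negative would call for retesting at a few J/m².

Here, however, about 85% of cells survived the lowest exposure. That figure came from the irradiated liquid before regrowth, so it describes the population actually assayed. For this isolate, the series already starts gently, and excessive killing cannot explain the flat result there. The decline in survival at larger doses also confirms that UV reached the cells.

The ordinary analysis can go ahead. She should divide resistant by viable counts for each culture, express each dose's median relative to the unexposed median, and run rank tests corrected for the three comparisons. Her proposed wording is sound, with doses and survival listed beside it. It rightly makes no claim about which polymerases the isolate carries, since that would require genetic evidence.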